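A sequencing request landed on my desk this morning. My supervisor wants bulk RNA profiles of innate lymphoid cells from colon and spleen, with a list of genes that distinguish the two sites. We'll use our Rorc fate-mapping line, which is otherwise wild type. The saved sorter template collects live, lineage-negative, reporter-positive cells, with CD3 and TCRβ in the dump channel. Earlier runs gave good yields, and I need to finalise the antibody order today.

Normally I'd trust CD3 and TCRβ to remove T cells, but both can be downregulated together, and αβ T cells share our reporter. They could contribute around half the sorted cells or more, unevenly between organs, so my gene list might mostly reflect differing contamination. I'm ordering CD5 for its own channel, since it stays high on those cells. I'll place the boundary using a fluorescence-minus-one control and each sample's T cells, then sequence only the CD5-negative fraction. I'll also save the CD5 plots and budget for a smaller yield.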